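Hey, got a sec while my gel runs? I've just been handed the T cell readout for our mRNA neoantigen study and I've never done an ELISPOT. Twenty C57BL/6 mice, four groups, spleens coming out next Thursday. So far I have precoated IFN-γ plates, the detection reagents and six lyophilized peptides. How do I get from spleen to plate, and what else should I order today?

Plate fresh cells on harvest day, and practice on a spare spleen first.

- Beforehand, dissolve peptides in DMSO at 10 mg/mL and freeze aliquots.
- Wash plates, block with RPMI plus 10% FBS, and rinse.
- Mash spleens through 70 µm strainers, lyse red cells, wash and count. Freeze spare cells.
- Resuspend in RPMI with glutamine, nonessential amino acids, pyruvate and pen/strep. Overnight assays don't need serum, and proprietary serum-free media occasionally raise background, even in just one group.
- Plate 250,000 to 400,000 live cells per well in triplicate with each peptide (5 µg/mL), matched DMSO, or ConA (2 µg/mL, added last).
- Incubate undisturbed for 18 to 20 hours at 37°C in 5% CO2, then develop per the kit.

Order strainers, ACK buffer, RPMI, those four supplements, FBS, PBS, DMSO, ConA, trypan blue and reservoirs, plus substrate if it's missing. You'll use 480 wells, so have five plates and a spare. Book the reader and a harvest helper today.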